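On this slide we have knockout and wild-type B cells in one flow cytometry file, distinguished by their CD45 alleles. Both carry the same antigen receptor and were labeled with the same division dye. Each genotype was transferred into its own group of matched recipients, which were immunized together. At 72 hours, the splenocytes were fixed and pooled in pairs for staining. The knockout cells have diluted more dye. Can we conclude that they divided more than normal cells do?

With two genotypes on one plot, you should ask where they did their dividing. If they shared an animal and competed for T cell help, the stronger population could have held back the weaker one. We would then need parallel mixtures of wild-type with wild-type cells to learn which side had changed.

But these cells responded in different mice. They first met in the staining tube, already fixed. No knockout cell could have taken help from any of our wild-type donor cells, so the wild-type group is a valid baseline and the ordinary comparison is right.

Gate each donor population and calculate its highly divided fraction, giving one value per recipient. Subtract the wild-type mean from the knockout mean and put a confidence interval on that difference. Mice are your replicates, and if you repeated the experiment, include each repeat as a block. If the interval lies above zero, go ahead and conclude that the knockout cells divided more under these conditions. You need no additional control mixtures to say so.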